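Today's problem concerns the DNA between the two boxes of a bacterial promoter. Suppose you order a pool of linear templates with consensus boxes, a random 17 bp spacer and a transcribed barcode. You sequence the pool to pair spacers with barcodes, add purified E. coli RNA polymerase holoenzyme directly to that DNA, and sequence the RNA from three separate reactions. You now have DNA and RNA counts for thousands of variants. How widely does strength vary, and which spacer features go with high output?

Use each variant's RNA-to-DNA ratio as its strength, and analyze those ratios with ordinary sampling statistics.

Let me explain why that is safe, because this promoter design can cause trouble. When you clone nearly optimal promoters, most variants may be lost before a colony appears, and a weak ribosome binding site need not save them. What remains has an artificially low ceiling and may be enriched for motifs that restrain transcription. You would detect that by comparing colony yields and motif frequencies with those of a library with a poor spacer length and one without promoter boxes.

Now follow our molecules. They went from synthesis into a tube of enzyme. No cell ever had to survive carrying one, so those cloning controls have nothing to test. We can get on with five steps.

First, discard barcodes assigned to more than one spacer, along with templates that have too few DNA reads for a stable ratio. Do not filter on RNA counts, or you will throw away weak promoters.

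Second, divide each count by the total for its sample. Then divide each variant's RNA fraction by its DNA fraction, which corrects for uneven representation in the pool.

Third, check that the three reactions agree, average the ratios, and report the median and outer percentiles. Use a log scale for plotting, and list variants with no RNA reads as below detection.

Fourth, relate strength to spacer features using part of the data, and test those relationships on the variants you held back.

Fifth, remake a few of the best and worst templates with different barcodes and measure them individually. Extreme values tend to include some luck, and a barcode can itself affect RNA yield.

You can then report the range and sequence preferences for this pool under your reaction conditions.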